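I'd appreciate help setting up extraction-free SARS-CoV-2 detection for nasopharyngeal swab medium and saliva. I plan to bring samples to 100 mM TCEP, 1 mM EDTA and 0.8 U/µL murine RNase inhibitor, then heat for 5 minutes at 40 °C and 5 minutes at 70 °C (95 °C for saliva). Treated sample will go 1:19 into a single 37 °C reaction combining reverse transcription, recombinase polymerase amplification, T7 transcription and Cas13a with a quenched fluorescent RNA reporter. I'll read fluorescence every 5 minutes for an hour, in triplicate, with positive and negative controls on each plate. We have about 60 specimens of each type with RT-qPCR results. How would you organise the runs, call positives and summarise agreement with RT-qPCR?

If this study gave wrong calls despite clean plate controls, the likeliest hidden step would be specimen treatment, because controls in water never meet specimen RNases. Survivors could destroy viral RNA or cleave the reporter directly. Substantial activity would have to remain, however. Heating with 100 mM TCEP breaks the disulfides that RNase A-family enzymes need, EDTA suppresses metal-dependent nucleases, and the inhibitor covers the early warm step. Saliva gets the harsher heating, and everything is then diluted twentyfold. Occasional difficult specimens are possible, but widespread failure is unlikely.

Reagent carryover is also minor. The resulting 0.05 mM EDTA is negligible beside the magnesium, and 5 mM neutralised TCEP is a tolerable reducing level. The real cost of dilution is that specimens with little virus deliver few copies.

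The plan can proceed. About 360 specimen wells fit on five or six 96-well plates with controls. Mix RT-qPCR positives and negatives across plates, include treated negative matrix and spiked matrix for each specimen type, and keep amplified plates sealed and away from setup. Beforehand, use a dilution series in each matrix to establish the detection limit and fix the threshold.

A reasonable rule is a baseline-subtracted signal at 60 minutes above the negative-matrix mean plus three standard deviations, with a rising amplification curve, in at least two of three wells. Repeat specimens with one positive well once, and repeat plates whose controls fail. An immediate, steady rise can be checked in a reaction without guide.

Report a two-by-two table separately for swabs and saliva, with positive and negative percent agreement, Wilson 95% intervals and the number of unresolved specimens. Break down detection by Ct, and plot time to threshold against it. Expect high negative agreement and good detection at moderate to high loads, with misses concentrated at high Ct.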